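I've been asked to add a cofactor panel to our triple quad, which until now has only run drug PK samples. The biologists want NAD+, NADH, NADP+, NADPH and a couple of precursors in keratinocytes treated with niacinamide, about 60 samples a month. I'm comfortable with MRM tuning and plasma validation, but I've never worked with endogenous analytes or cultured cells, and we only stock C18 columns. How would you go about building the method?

I'd buy a zwitterionic HILIC column, ideally metal-free and stable at high pH, because these analytes retain poorly on ordinary C18. Ion pairing works, but it lingers and could compromise your PK assays.

- Start with 10 to 20 mM ammonium acetate at pH 9 against acetonitrile, running from 80% to 30% organic over about 12 minutes, with ten column volumes of re-equilibration. Add 5 µM medronic acid if the phosphates tail.
- Tune in positive mode, including niacinamide, NMN and nicotinamide riboside. Separate each redox pair chromatographically, since the oxidized form's isotopes appear in the reduced form's channel. Watch also for in-source fragments mimicking the precursors.
- Ask for roughly a million cells per well in six-well plates, with parallel wells for protein normalization. Rinse for a few seconds with cold ammonium acetate solution to remove dosed niacinamide, and never trypsinize.
- Quench on the plate with 500 µL of cold 40:40:20 acetonitrile/methanol/water containing 0.1 M formic acid and internal standards. Scrape, then neutralize within about three minutes with 44 µL of 15% ammonium bicarbonate, since acid destroys the reduced forms. Spin and inject 2 to 5 µL without drying.
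- With no blank matrix available, calibrate in neutralized extraction solvent, starting at about 5 nM to 10 µM, and show parallelism by standard addition to pooled extract. Use labeled internal standards, for which carbon-13 yeast extract is a practical source. Make reduced standards fresh and check their concentration at 340 nm.

Validate much as you would for plasma, using pooled extract, unspiked and spiked, as QCs. Stability will be the hard part, so spike each cofactor separately during extraction to measure recovery and interconversion, and aim to inject the same day. Run those spikes in both treated and untreated wells, because treatment may change losses or ion suppression enough to distort or even reverse an apparent change, which pooled QCs would hide. Any recovery difference should be well below the effect you report. Do the first harvest alongside the biologists, and check their basal medium, which usually contains niacinamide already.

If HILIC proves troublesome, an aqueous-compatible C18 with ammonium acetate can cover the four cofactors, though NMN will elute near the void.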